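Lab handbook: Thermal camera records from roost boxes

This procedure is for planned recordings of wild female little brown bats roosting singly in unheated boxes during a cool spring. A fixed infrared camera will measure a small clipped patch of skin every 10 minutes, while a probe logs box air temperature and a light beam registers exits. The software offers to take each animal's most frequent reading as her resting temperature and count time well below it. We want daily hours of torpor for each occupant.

With skin tags, some wild females of this species at a cool site read cold for days or right up to departure. A cutoff taken from their own readings drops, and cold periods are scored as normal. If camera records behave likewise, the software will undercount the coldest occupants.

1. Remove frames in which the patch is hidden or the bat is absent, because these measure something else. Drop days missing over 60 minutes of roosting time, since gaps can conceal bouts.
2. Plot each bat's readings with air temperature and exits. Mark three possible references: her most frequent reading, her pre-exit reading and the 80th percentile of her pooled readings. The percentile is workable, but it too is cold unless more than about a fifth of the record is warm.
3. Find the warm plateau. This is the step that matters most, because only a reference among warm readings can represent normal temperature. Tags put the plateau above about 32°C in this species, but a camera need not give the same figure, so look at frames of plainly active bats.
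4. If all three references lie on the plateau, keep the software's method. If only some do, use a warm one and report how the choice changes durations.
5. If none does, inspect the images and discard faulty readings, since a measurement spot that has slipped onto the wall can resemble a cold bat. Then try any warm spells as the reference first. Without warm spells, flag the durations as unreliable.
6. Subtract 3°C from the accepted reference and count runs of at least two readings below it, so that one stray frame cannot make a bout.
7. Report daily minimum skin temperature, which requires no cutoff although it shares any camera error. Run the final analysis with and without flagged animals, and base your conclusions on what holds in both.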